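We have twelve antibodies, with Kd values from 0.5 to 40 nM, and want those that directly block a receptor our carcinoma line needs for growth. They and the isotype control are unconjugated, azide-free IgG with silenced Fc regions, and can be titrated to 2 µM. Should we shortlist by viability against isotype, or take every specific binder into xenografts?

Screening against a control can mislead when the control itself drives the readout, because genuine activity is then lost in the background. With drug conjugates, the isotype's payload probably kills cells before a moderate binder has engaged, and a viability cutoff can reject the molecule that would do best in mice.

That requires something in the control that kills, and yours has no payload or toxic preservative. You can therefore reach concentrations at which every candidate is bound. At 2 µM, even the 40 nM antibody should occupy about 98% of available sites. A failure to slow growth there tells you something about the activity you want.

Take the first route. Run full titrations, shortlist the antibodies that reduce viability relative to isotype, and save your mice for those.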